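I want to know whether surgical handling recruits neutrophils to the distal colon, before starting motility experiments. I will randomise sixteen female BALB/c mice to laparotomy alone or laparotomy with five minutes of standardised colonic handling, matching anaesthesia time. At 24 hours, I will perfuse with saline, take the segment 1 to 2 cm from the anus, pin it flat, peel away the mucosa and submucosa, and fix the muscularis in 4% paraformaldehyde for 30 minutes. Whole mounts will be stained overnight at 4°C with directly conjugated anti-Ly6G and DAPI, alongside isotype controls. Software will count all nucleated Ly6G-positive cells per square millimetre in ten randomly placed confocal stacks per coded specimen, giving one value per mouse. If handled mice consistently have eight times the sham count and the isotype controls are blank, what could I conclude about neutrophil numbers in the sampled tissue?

Opening the abdomen can itself inflame the bowel, but the sham mice share both the laparotomy and the anaesthesia time, so randomisation leaves handling as the systematic difference. My main concern is then whether the count faithfully represents neutrophils. The muscularis contains many resident macrophages and recruits monocytes after injury, which would complicate a Gr-1 stain because it also detects Ly6C. Ly6G is much more selective for neutrophils, including in BALB/c mice. Blank isotype controls make Fc binding and autofluorescence unlikely explanations, and requiring a nucleus excludes most debris.

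Could the antibody simply reach more cells in handled tissue? That would worry me in a thick, heavily fixed specimen. Peeled mouse muscularis is a thin sheet, however, and thirty minutes of fixation followed by overnight staining for a surface antigen should give good access in both groups. Saline perfusion removes most freely circulating cells, so congested vessels should contribute little. Some neutrophils adhering to vessel walls may remain, but they are still within the sampled tissue and are part of recruitment.

Counts per square millimetre also depend on how far the specimen is stretched, and handled bowel may swell or lose tone. That could shift the ratio modestly, but producing an eightfold difference would require an implausible change in area. Random fields and automated counting of coded specimens prevent anyone from favouring dense patches, and one value per mouse keeps the ten stacks from being mistaken for independent animals.

Given a consistent result across the mice, I would confidently conclude that handling raises neutrophil density in the muscularis of this distal segment at 24 hours, by roughly eightfold over laparotomy alone. The exact multiple is less certain than the increase, because sham counts are likely to be small. That answers the question about the sampled tissue, and I would proceed to the motility experiments without changing the design.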